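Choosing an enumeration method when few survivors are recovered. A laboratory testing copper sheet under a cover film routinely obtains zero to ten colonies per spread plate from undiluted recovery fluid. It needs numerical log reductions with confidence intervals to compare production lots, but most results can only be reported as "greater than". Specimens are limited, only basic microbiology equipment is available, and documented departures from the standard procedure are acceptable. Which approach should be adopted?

Adopt membrane filtration of the whole recovery volume. Spreading 0.1 mL from 10 mL examines only 1% of the survivors, so filtering the remainder improves sensitivity about a hundredfold without using more specimens.

Recover into 10 mL of validated neutraliser, then pass 1 mL and the remaining 9 mL through separate 0.45 µm membranes, so that one should be countable. Add sterile saline to the funnel first to spread the cells evenly. Rinse with about 100 mL, transfer to non-selective agar and incubate for 48 hours, since injured cells grow slowly. Validate by spiking copper extract with 50 to 100 CFU and comparing recovery with a copper-free control, then document the departure.

Test at least three specimens per lot alongside controls. Calculate the reduction as the difference in mean log counts, with a confidence interval based on variation between specimens. If counts remain low or include zeros, use a negative binomial model with the fraction examined as an offset.

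Without a vacuum source, pour plate the entire volume in 1 to 2 mL portions, keeping the agar near 45 °C. Most probable number testing suits fluids that clog filters, but is less precise.

Alternatively, raise the inoculum a hundredfold. With E. coli on copper, this can give proportionally more survivors with little change in log reduction. That may not hold in every laboratory, so first compare both densities side by side in triplicate. Keep the suspension medium and pre-culture method unchanged, since broth-grown cells can be harder to kill than agar-grown cells.

If whole specimens still yield nothing, shorten the contact time for lot comparisons, keeping the standard time for compliance claims.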